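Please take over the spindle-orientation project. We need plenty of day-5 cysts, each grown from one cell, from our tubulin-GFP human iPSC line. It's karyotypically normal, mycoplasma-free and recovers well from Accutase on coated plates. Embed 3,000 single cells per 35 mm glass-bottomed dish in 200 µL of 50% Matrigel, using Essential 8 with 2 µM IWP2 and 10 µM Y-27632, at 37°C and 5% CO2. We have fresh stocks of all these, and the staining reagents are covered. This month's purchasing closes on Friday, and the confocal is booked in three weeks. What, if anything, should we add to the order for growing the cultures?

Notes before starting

Three thousand cells in 200 µL is fifteen per microlitre, which puts neighbours about 400 µm apart. That suits clonal cysts, since few should merge, and it means I can't rescue a poor yield by seeding much more heavily. With a couple of millilitres of medium on top, anything the cells secrete to support each other will be diluted away.

Half-strength Matrigel should set and supply enough laminin for polarity and lumen formation. Some cells may sink to the glass and spread before it gels, but prompt warming limits that and costs nothing. IWP2 blocks Wnt secretion, which primed cells don't need for self-renewal, so it should mainly suppress stray differentiation. Y-27632 could influence spindle behaviour, but it can come out after establishment, well before imaging. None of these calls for a purchase.

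The part I keep returning to is the first two days. Good recovery on coated plates tells me little, because those cells spread, crawl and find partners within hours. Mine will stay rounded and alone. ROCK inhibition suppresses the contraction-driven death that follows dissociation, but does much less about oxidative and metabolic stress. Essential 8 contains no albumin to carry lipids or mop up harmful compounds, and at this density, in room-level oxygen, the cells can barely condition it themselves. Findings on whether sparse cells need albumin on top of ROCK inhibition do vary from lab to lab. Matrigel contributes some protein, though its soluble fraction will leave with feeding. I could end up with mostly dead singlets and a handful of cysts, and only a minority of cells in each will be dividing when I look.

The recipe might work as written, but I think low yield is a substantial risk, and I would only discover it after purchasing closes. I'll order one albumin-containing cloning supplement, CloneR2, by Friday, for use during the first 48 hours. As soon as it arrives, I'll run dishes with and without it and count single-lumen cysts on day 5, leaving time to seed the better condition for the confocal booking.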